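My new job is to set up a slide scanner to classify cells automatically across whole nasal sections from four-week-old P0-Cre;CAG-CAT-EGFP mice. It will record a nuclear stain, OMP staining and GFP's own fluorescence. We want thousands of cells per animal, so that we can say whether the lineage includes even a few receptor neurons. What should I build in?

Normally I'd threshold GFP and count, but native fluorescence in these mice misses neurons that amplified ROSA26-lacZ staining reveals. I can't count on more scanning to recover them. I'll add that cross and scan tyramide-amplified β-galactosidase with OMP, thresholding against Cre-negative slides. Since labs' results disagree, I'll compare both readouts here. An early ubiquitous Cre control would vouch for expression only, so an inducible version would need recombination checked at induction, again beside ROSA26. I'll exclude no cell type until both reporters are scored.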